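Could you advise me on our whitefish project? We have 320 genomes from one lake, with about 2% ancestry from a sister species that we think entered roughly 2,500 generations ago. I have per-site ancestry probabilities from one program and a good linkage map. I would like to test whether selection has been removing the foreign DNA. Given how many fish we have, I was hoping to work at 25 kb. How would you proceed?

Measure your resolution before choosing it. Tracts missed in all carriers stay missing however many fish you average. Expect callers to match weakly below a megabase and well only over several, although fish may differ from the few maps behind that guidance.

1. Add two more callers, and derive frequencies from both averaged posteriors and a range of thresholds.
2. Put these and log recombination on an evenly spaced grid, then take maximal overlap Haar wavelet coefficients for each chromosome.
3. Correlate the ancestry maps' coefficients with one another at every scale, weighting chromosomes by length and jackknifing over them.
4. Where the maps agree, correlate each with recombination, and check whether gene density accounts for the result.

Removal of foreign DNA predicts a positive correlation. However, your programs will find tracts most easily where low recombination has kept them long, so at 25 kb the sign may turn negative under some callers or thresholds. Do not take that as evidence of benefit. Report what persists across all versions, noting that the programs may have biases in common.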